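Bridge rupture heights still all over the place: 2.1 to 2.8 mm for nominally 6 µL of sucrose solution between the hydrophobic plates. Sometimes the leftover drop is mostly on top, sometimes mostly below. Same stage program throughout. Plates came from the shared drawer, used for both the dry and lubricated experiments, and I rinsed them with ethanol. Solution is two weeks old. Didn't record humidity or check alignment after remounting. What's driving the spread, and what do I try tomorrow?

My best bet is lubricant on the shared plates. Ethanol removes silicone and fluorinated oils poorly, and patchy residue changes pinning. Oil that only partly wets a plate can gather in a ridge that grips the bridge's edge, so an oily plate may be the stickier one. Between similar plates, a small difference in receding angle can decide which keeps the drop, although gravity favours the bottom.

Tomorrow, I'd work in this order:

1. Check receding angles with water at several spots on each plate, against an unused one. Differences above about 5° implicate the surfaces. Use new plates, or wash in a coating-compatible solvent (heptane for silicone oil, a fluorinated solvent for fluorinated oil), then isopropanol and water.

2. Make fresh solution, since two-week-old sucrose can grow microbes that alter wetting. Check each drop's volume from its image, because viscous solutions pipette badly. Volume alone is unlikely to explain this, as your range would need more than a twofold change.

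3. Check parallelism from two directions and reset zero gap after mounting, since any zero error goes straight into rupture height.

4. Enclose the bridge, log humidity and keep the time from dispensing to pulling constant.

Then run five fresh drops on clean plates without remounting, and five with remounting. Scatter only in the second set means alignment. If both are tight, swap the old plates and old solution back separately to find the culprit. If both still scatter, suspect uneven coating and recoat. Either way, keep separate boxes for dry and lubricated plates.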